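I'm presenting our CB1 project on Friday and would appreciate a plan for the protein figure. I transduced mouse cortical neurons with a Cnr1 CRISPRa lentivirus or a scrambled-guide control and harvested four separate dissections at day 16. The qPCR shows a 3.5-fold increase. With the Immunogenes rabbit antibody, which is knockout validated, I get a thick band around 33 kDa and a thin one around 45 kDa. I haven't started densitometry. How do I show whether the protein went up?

Commit now to the thin ~45 kDa band as your main readout. With this antibody, expect it to climb about two- to fivefold while the thick ~33 kDa band remains close to control. Measuring the thick band could make successful activation look like failure, and one box around both would shrink the effect. Disappearing in a knockout does not mean a band grows when transcription increases.

1. Blot serial dilutions to find a linear range for each band, using two exposures if necessary. A saturated band can look constant when it isn't.
2. Subtract background and normalize each band separately to loading.
3. Divide each result by the scrambled-guide mean for that same band.
4. Plot both bands for all four dissections. Label them by mass, because their identities are unresolved.
5. Show the qPCR alongside, looking for agreement in direction only.

The evidence for this pattern is limited, and other labs' experience is mixed. See whether it repeats across your dissections, then verify the increase with a second antibody, such as Cayman's, or a functional assay.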